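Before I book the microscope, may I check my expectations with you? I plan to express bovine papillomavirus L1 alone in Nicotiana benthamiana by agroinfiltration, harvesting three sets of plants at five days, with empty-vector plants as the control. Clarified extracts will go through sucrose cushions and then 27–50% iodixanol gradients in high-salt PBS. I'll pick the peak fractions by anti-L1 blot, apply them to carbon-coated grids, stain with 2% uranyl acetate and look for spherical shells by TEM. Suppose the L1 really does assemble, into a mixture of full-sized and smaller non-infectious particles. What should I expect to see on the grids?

I start from the fact that uranyl acetate outlines anything that excludes it, so the image reports shape and size, while the blot only tells me that L1 is in the fraction. If nothing had assembled, what would still be on the grid? I would expect some Rubisco, perhaps ferritin, ribosomes, and membrane fragments from the plant or Agrobacterium.

Could those pass for shells? Rubisco and ferritin are roughly 12 nm across, less than half the diameter of a small L1 particle. Ribosomes are closer at 25–30 nm, but look solid and irregular. Vesicles can overlap in size, but tend to be smooth, variable and collapsed, without repeating capsomeres. To mislead, a contaminant would have to form plentiful, regular, knobbly shells and also be missing from the matching empty-vector fractions, which have had the same infiltration and purification. I think that is unlikely, although an occasional small object will be ambiguous.

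I also wonder whether residual iodixanol and phosphate-buffered salt could hide the particles, since iodixanol muddies the stain and phosphate precipitates uranyl ions. The usual few water rinses after adsorption deal with both, so I see no reason to expect them to change the result.

I would book the microscope and expect pale, roughly spherical shells against dark stain, with full-sized particles about 50–60 nm across and smaller ones around 25–35 nm, consistent with T=7 and T=1 assemblies respectively. Many should have dark centres where stain has entered, and well-stained ones should show a knobbly surface. There will probably also be some intermediate or broken shells and loose pentamer rings about 10 nm wide, with the proportions varying between fractions. The equivalent empty-vector fractions should show background debris but no comparable population of regular shells.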